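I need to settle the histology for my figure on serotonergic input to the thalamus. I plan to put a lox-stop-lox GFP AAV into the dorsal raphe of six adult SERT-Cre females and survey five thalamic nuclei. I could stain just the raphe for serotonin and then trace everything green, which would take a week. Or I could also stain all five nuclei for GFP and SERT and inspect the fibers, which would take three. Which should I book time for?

The shorter route tells me about cell bodies, and my claim is about axons. This vector can express without Cre, and even with a largely specific injection I should expect some green axons to lack serotonergic staining. Raphe sections cannot tell me which nuclei those axons enter.

So I'll book the three weeks. In each nucleus I'll take confocal stacks and require SERT to track the green fiber from plane to plane. Fibers with GFP alone get their own column, headed unconfirmed, and only nuclei with confirmed axons go into my figure.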